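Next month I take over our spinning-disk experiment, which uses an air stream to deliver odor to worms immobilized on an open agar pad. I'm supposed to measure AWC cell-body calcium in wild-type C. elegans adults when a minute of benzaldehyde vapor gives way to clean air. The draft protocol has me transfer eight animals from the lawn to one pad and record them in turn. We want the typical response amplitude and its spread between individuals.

The queue on the pad bothers me. My first worm would be freshly fed, and my eighth would have gone without food through seven recordings. Adults just off the lawn give no evident AWC rise when a one-minute pulse stops, while adults deprived beforehand respond. I could end up with a low average and a spread that mostly reflects waiting order.

Other labs don't all agree on this effect, and I want to see how it plays out with our vapor delivery. I'll begin with one session alternating fed worms and worms held on an empty plate for a fixed period, around ten of each. If the held animals respond better, I'll try shorter and longer holds, since I can't say in advance how much is enough.

Each worm's clock starts when it leaves the bacteria and keeps running on the pad. I'll write that time beside every trace. To keep it equal, I'm dropping the eight-worm pad: I'll stagger transfers to the holding plate and mount animals singly, each at the same time off food.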